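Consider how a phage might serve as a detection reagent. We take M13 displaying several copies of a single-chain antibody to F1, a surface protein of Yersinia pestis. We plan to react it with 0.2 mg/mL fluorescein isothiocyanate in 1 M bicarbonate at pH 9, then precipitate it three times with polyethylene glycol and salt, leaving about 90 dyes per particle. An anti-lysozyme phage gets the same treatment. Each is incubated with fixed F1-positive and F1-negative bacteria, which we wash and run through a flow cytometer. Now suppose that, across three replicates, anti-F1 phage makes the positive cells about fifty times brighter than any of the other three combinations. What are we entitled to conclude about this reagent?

Let's ask what else each treatment does. FITC at pH 9 reacts with antibody amines as well as coat amines, so it could damage binding sites. But we have about 90 dyes on a particle with roughly 2,700 major coat proteins, which is light labelling, and M13 tolerates that pH. Damage would also reduce binding, so a fiftyfold signal tells us ample activity survived.

Could the dye or PEG precipitation make sticky particles or aggregates, or leave free dye behind? The anti-lysozyme phage had the same treatment and stays dim on positive cells, while the anti-F1 preparation stays dim on negative cells. General stickiness would have to favour just one pairing by fiftyfold, which is implausible.

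Fixation could alter epitopes or increase autofluorescence, but both phage meet the same fixed cells, so it cannot reasonably explain the contrast either.

We can conclude that the directly labelled phage retains antibody-dependent binding and clearly distinguishes these fixed F1-positive bacteria from the F1-negative ones, as expected for F1 recognition. It works as a flow cytometry reagent under these conditions. Its detection limit and performance against other species or in clinical samples remain separate questions.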